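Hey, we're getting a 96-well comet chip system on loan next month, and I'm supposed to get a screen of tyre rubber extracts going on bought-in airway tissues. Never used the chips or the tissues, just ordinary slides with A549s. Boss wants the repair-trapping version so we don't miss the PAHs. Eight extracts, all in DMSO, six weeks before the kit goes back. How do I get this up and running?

Establish the trapping conditions on the tissues first, using ordinary slides before the kit arrives. Cell line protocols, typically 1 mM hydroxyurea with 10 µM cytarabine, can raise background in differentiated bronchial tissue and mask a response. Start at 0.25 mM with 2.5 µM in the basal medium, though your supplier's tissues may need a different strength. Book deliveries now and request the supplier's dissociation protocol.

For that pilot, compare vehicle with apical benzo[a]pyrene at about 0.57 µg/cm² (25 µL of 30 µM on a 0.33 cm² insert) for 24 hours, each with no inhibitors or an eighth, a quarter or half of the cell line strength throughout. Duplicates take sixteen tissues. Pick the best separation with controls around 20% tail DNA or lower. If background stays high, try inhibitors for only the final four hours. If nothing responds, try BPDE to distinguish failed trapping from weak activation.

Spend week one learning the chip with A549s and peroxide, and finding rough extract doses, though tissues may need more. In week two, practise with tissue cells, straining at 40 µm, loading about 100,000 cells per mL for 20 to 30 minutes and checking occupancy before overlaying. Wash off mucus before digesting, since clumps load poorly.

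Screen in weeks three and four, leaving two for repeats. Three doses in triplicate need 72 tissues, plus vehicle, extraction blank and benzo[a]pyrene controls each run. Match DMSO at 0.5% or less and measure toxicity, since rubber extracts can cause breaks by killing cells. Count tissues as your replicates, however many wells each fills.

Retest hits with and without inhibitors. If tissues run short, prioritise extracts using the A549 results.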